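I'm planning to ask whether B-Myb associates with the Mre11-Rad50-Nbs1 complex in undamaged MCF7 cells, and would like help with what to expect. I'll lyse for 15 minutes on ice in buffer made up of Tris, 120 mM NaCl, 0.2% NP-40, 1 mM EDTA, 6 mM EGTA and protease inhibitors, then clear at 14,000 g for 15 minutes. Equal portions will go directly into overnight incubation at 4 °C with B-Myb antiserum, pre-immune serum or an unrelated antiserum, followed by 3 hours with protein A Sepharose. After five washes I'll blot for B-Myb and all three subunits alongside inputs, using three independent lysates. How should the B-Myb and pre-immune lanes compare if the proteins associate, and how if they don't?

The blot reports any Mre11, Rad50 or Nbs1 that remains on the beads after five washes, whether it is held through B-Myb, through an intervening molecule or by nonspecific sticking.

DNA is a possible intermediary, since both B-Myb and MRN bind it. To produce a convincing false signal, soluble fragments would have to be plentiful enough to carry both partners and retain them through washing. This preparation works against that. Brief, mild lysis without sonication leaves chromatin largely intact, EDTA and EGTA suppress the metal-dependent nucleases that would fragment it, and the spin pellets it before the overnight incubation. Undamaged cultures should also contribute little fragmented DNA. Bridging is therefore unlikely to dominate. Pre-immune serum does not test for it, but a parallel portion containing about 50 µg/ml ethidium bromide would be a simple confirmation.

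Aggregates forming overnight could also carry MRN onto the beads, but they should appear similarly with the pre-immune and unrelated sera, so the planned controls cover this. Conversely, the gentle extraction leaves tightly chromatin-bound protein behind, which limits a negative result to the soluble pool represented by the inputs.

If the proteins associate, the B-Myb lane should contain strongly enriched B-Myb together with Mre11 at about 80 kDa, Nbs1 at about 95 kDa and Rad50 at about 150 kDa, while both control lanes should be blank or much fainter. The MRN bands may represent only a small fraction of input, because most of the complex need not be bound to B-Myb. That pattern would support association in undamaged cells, although not necessarily direct contact. If they do not associate, B-Myb should still precipitate efficiently, but the three subunits should be absent or equally faint in the B-Myb and control lanes, despite clear input bands.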